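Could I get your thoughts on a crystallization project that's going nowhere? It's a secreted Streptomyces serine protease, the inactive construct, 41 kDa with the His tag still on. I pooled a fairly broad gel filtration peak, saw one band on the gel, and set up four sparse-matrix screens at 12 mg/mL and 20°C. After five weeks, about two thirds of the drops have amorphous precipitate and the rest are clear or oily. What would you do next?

I'd fix the sample before screening again, because that broad peak suggests a mixture.

1. Check the boundaries and intact mass. Many secreted Streptomyces proteases remove their own propeptide, which an inactive mutant can retain. If so, process it with a trace of active enzyme and repurify, since deleting the propeptide often prevents folding.

2. Remove the tag, add ion exchange, and keep only the centre of the gel filtration peak. Check uniformity by DLS or SEC-MALS.

3. Rescreen at 6 and 9 mg/mL, at 4 and 20°C, in a buffer chosen by thermal shift. Microseed from anything crystalline.

If that fails, trim floppy ends or separate the domains using AlphaFold and limited proteolysis, or try mature wild type inhibited with PMSF.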